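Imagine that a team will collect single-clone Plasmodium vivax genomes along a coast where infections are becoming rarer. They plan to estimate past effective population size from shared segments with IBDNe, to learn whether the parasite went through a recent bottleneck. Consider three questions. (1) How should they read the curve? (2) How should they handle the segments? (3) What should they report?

(1) Dips are usually read as bottlenecks, but smooth simulated P. falciparum declines often give false ones around generation 20.

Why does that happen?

Segments from ancestors under 1.5 generations ago cause part of the dip, and removing them greatly reduces it.

(2) Removal needs ages that real data lack, and a 4 cM cutoff keeps these long segments. Results differ between labs and may not extend to P. vivax, so they should test removal in a matching simulated smooth decline.

(3) They should report the overall trajectory, claiming a bottleneck only with independent evidence.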